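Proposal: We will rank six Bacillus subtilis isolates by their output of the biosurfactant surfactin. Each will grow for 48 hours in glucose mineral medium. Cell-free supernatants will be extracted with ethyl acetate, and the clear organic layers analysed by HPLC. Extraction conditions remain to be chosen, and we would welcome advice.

Review: The ranking rests on a retained fraction. If the rejected material holds target, and more for some samples than others, the order can change. In sequencing surveys of food bacteria, dropping reads from a sister gene penalises some species far more than others.

Here I would watch the interphase between water and solvent. With rhamnolipids it costs product, probably through trapping by proteins. Should surfactin behave similarly, an isolate that secretes more protein could be wrongly ranked low.

Please choose the pH that minimises this layer. For rhamnolipids in minimal medium that is about 3, and both stronger and weaker acidification lose product, but surfactin needs its own test. Compare pH 2, 3, 4 and 5 in triplicate. Depleted water doesn't prove recovery, so for each isolate divide the mass in the organic phase by the mass in the starting supernatant.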